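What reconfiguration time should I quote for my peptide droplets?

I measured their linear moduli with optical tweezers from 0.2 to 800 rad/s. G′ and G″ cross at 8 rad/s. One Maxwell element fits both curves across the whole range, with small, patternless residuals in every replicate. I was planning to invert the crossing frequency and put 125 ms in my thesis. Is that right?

Yes, 125 ms is right. The inverse crossover becomes misleading when a condensate has an additional, faster conformational mode, especially one with more than about a quarter of the slow mode's viscosity. You would then fit two Maxwell components and quote the longer time.

However, a single element already describes both of your moduli, far to either side of the crossing. A second mode strong enough to matter would have left systematic residuals. For one mode, τ = 1/ωx is exact, so report 1/(8 rad/s) = 125 ms with the uncertainty from your replicates.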